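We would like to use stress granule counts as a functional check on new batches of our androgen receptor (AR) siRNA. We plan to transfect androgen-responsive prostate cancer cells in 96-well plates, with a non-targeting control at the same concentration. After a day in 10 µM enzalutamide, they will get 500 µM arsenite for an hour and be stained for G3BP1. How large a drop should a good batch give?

People usually ask first whether transfection itself alters granule counts, but your matched control accounts for that.

The difficulty is that you are grading a partial defect under an extreme condition. When a test is lenient enough for weakened and intact systems both to score fully, it cannot rank them. Membrane biologists meet this when cold detergent leaves loosely and tightly raft-bound proteins equally insoluble, and they have to warm the extraction partway to see a difference.

Your arsenite dose is that cold extraction. Above about 100 µM, AR knockdown has no visible effect on assembly, probably because general stress is strong enough to do without it. Expect essentially no drop, even from an excellent batch, which you might then throw away.

Keep the enzalutamide, because it sensitizes these cells to about 20 µM arsenite, a dose that gives no granules by itself. Check in control wells that the combination produces clear granules while each treatment alone stays at background, and lower the arsenite if it works unaided. Then test the batches under that combination, fixing at 30, 60 and 75 minutes. Knockdown slows assembly without preventing it, so a good batch should give fewer positive cells at 30 and 60 minutes. Don't reject it when the gap closes around 75.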